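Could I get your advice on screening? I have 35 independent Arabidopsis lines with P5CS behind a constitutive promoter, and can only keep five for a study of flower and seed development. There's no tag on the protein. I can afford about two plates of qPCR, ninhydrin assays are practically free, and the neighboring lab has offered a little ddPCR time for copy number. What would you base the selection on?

I'd choose mainly on proline in the flowers and young siliques, and on whether it stays high in the next generation. Seedling leaves can mislead, because promoter activity varies between tissues and P5CS transgenes can silence with age.

1. Score marker segregation in about 100 T2 seeds per line, keeping those near 3:1. Note distorted ratios, which could reflect a reproductive phenotype.
2. Run ninhydrin assays on young leaves, then on inflorescences and staged siliques at about six weeks. Use 20 to 50 mg from each of four to six plants, with wild type alongside, matching watering and harvest time.
3. Take the best ten or twelve to ddPCR and favor single copies, since one segregating locus can hide tandem repeats.
4. Spend the first qPCR plate on inflorescences from seven finalists plus wild type. Two biological replicates, total P5CS and two references, all in duplicate, fill 96 wells, so drop one line to fit negative controls. Total transcript below wild type suggests cosuppression.
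5. Use the second plate to confirm your five as homozygous T3 plants, and repeat the proline assays.

Keep three consistently high lines and two moderate ones for a dose response, with null siblings as controls. Avoid selecting on fertility or appearance, which would bias your study, and store seed from all 35 as backups.

If your promoter is 35S and every line fades by flowering, watering with 100 mM NaCl twice weekly from the first flowers may restore floral proline. Check against salted null siblings, since salt itself affects proline and fertility.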